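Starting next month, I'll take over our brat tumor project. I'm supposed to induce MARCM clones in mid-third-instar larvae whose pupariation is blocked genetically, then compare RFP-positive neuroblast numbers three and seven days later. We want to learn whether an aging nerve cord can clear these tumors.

Most people would read fewer red cells as clearance. But neuroblasts in late clones can lose their reporter during prolonged larval life while keeping Miranda. Whether my combination does so is unknown, so I'll check and regard red counts as a floor.

On both days I'll view Miranda unmasked, looking for RFP-negative clusters absent from equally old, equally blocked uninduced siblings on the same food. If those build up, my first attempt will be sparse induction and counting connected surplus Miranda-positive cells. I'll write "cleared" only if the Miranda clusters go too.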